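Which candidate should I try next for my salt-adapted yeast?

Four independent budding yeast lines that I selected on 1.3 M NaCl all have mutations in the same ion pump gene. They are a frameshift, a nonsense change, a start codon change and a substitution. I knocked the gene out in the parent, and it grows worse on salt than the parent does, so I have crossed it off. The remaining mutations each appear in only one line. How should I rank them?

Put the pump back at the top. Even mutations that look like nulls can have the opposite effect to a deletion, so you haven't tested yours yet.

Edit the exact substitution and at least one apparent null separately into the parent's native gene, matching any marker in your control. Spot tenfold dilutions beside the parent, evolved clones and knockout on your original 1.3 M NaCl medium and without added salt. Other salts or reporters can hide the difference. If an edit matches its evolved clone, that mutation is sufficient, whatever the knockout does.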